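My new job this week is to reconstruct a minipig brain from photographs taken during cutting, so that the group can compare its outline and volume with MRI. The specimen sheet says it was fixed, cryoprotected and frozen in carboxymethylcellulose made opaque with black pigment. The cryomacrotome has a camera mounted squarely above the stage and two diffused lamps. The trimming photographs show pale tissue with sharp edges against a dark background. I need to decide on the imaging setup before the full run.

My first question is whether each frame will show only the tissue at the cut. In paraffin it would not, because deeper tissue is visible through the wax and enlarges the apparent outline. There I would view the surface reflection through a polarizer at Brewster's angle, then shift the lamp a few degrees to recover contrast from under the knife marks.

This brain, however, is frozen in an opaque black medium. A gyrus still covered by that medium stays hidden until the blade reaches it, which fits the sharp edges in the trimming pictures. An oblique view would have nothing to fix, and it would cost me a distortion correction and more awkward focusing.

I'll therefore use the overhead camera as it stands. I'll set exposure, white balance and focus manually, photograph a calibration grid at the cutting height, and brush away debris and frost before each frame. After recording the depth of every picture, I can segment the tissue, multiply the summed areas by the frame spacing, and register the MRI to the stack.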